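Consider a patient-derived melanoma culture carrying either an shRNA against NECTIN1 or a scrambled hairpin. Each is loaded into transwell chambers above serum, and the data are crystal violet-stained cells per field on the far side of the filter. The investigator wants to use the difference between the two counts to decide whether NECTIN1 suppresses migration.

Each control count sums unattached cells, which cross readily, and attached cells, which junctions may hold back. The expected gap between groups is thus proportional to the attached fraction multiplied by the restraint per cell. Just after trypsinisation, or at low density, that fraction is nearly zero, and the gap vanishes with it.

It follows that attachment must precede attraction. Plate around 120,000 cells/cm², starve them on the filter for 12 hours with both chambers free of serum, insulin and IGF1, verify junctions by staining a spare, and only then supply serum below.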